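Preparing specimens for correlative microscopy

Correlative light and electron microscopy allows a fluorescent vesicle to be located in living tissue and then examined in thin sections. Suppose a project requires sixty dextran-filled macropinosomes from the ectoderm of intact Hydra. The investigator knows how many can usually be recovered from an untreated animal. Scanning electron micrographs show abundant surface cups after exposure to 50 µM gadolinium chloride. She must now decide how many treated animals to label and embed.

The specimen count should rest on the untreated recovery of filled vesicles. If that is two per animal, sixty vesicles require thirty animals, with or without gadolinium.

Surface micrographs record an intermediate. At steady state, cup number equals initiation rate times lifetime, whereas vesicle production equals initiation rate times the fraction that close. Cups that linger or collapse can therefore cover a surface without adding vesicles beneath it. Gadolinium at this dose enriches cups in intact Hydra, yet a 20-minute pHrodo dextran pulse reveals no detectable gain in filled vesicles. Embedding half as many animals would be expected to supply only about half the material.

The reason is unsettled, since impaired acidification could also hide vesicles from pHrodo, and the limited evidence leaves room for a modest change. Before embedding the first batch, count retained dextran vesicles over equal areas in treated and control animals that were pulsed and washed together. A pH-insensitive dextran tests for hidden vesicles. Embed fewer animals only if a cargo gain holds across at least three independent preparations.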